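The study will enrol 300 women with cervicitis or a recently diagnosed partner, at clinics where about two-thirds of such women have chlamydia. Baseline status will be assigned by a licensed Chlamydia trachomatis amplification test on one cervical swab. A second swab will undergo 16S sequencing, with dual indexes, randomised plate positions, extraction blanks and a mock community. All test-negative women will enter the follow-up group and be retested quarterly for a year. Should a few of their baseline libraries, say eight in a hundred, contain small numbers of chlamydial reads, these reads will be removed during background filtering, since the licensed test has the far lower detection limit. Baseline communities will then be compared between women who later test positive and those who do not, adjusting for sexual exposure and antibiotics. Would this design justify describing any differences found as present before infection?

With about two-thirds of the libraries coming from infected women, some chlamydial reads could easily stray into the others. Dual indexes reduce misassignment, and the blanks and mock community help measure contamination, but transfer between wells remains possible. Those controls cannot establish, though, that the reads in any particular woman's library are background.

How many infected women should be expected among the test-negatives? About 200 of the 300 will be infected. If the test detects 96% of infections from one swab, an illustrative but reasonable figure, eight will be missed and will join roughly 100 uninfected women. That is about 7% of the follow-up group, close to the proportion whose reads would be deleted. The lower detection limit does not settle the matter, because it applies to material that reaches the assay. Sequencing uses a different swab, which may collect infected cells that the first one missed. The numerical agreement does not prove that these women are infected, but it makes dismissing their reads unsafe.

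Missed infections would not be spread evenly between the outcome groups. Untreated chlamydia often persists for months, so these women would tend to test positive at the first quarterly visit and be counted as new cases. If six did so and twelve others truly acquired infection, a third of the cases would have been infected at baseline. Any community change caused by chlamydia would then appear to precede it, and filtering would have erased the warning. Adjustment for sexual exposure and antibiotics cannot restore the order of events.

The size of this bias is uncertain, but it could plausibly create the whole finding, so the design as written does not justify saying "before infection". The study should proceed with the reads retained as flags and all test-negative women's sequencing extracts tested by a sensitive assay against a different chlamydial target, excluding those confirmed positive. Differences should be described as probably preceding infection only if they also persist after omitting the remaining flagged women and those positive at the first retest.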